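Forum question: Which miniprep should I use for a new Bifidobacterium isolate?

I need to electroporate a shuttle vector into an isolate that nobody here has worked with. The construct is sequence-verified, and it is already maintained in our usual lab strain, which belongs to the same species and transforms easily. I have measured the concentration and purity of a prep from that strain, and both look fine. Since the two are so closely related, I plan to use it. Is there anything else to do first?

Best answer: Remake the prep. Pass your verified construct through dam⁻ dcm⁻ E. coli and electroporate that unmethylated DNA. Restriction–modification systems vary within a species, so you cannot count on even partial protection from your lab strain. Its methylation may leave the isolate's restriction sites exposed and possibly attract enzymes that cut methylated DNA. You could get fewer colonies than with no methylation at all, though how often this happens is unknown. Reserve Bifidobacterium donors for cases where they derive from the recipient with methylation intact, or methylome data or a side-by-side transformation confirm compatibility.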